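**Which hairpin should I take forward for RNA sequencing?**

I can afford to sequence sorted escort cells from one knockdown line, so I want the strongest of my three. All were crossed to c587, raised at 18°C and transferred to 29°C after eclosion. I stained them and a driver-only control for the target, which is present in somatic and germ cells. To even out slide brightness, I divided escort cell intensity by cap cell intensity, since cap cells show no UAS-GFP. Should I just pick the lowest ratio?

**Best answer**

Recalculate first, because your denominator is probably being knocked down too. RNAi can work where Gal4 produces no visible GFP. With c587 and a strong hairpin, expect protein loss in cap cells as well as escort and early follicle cells. Keeping the flies cool until adulthood does not reliably prevent it.

A hairpin that depletes both cell types can therefore give a higher ratio than a weaker one that spares cap cells, and you could end up sequencing the wrong line.

Return to the images, identify cells by position and shape, and subtract background from every measurement. Use germ cells, which should be unaffected, as the reference:

Fraction remaining = (escort / germ intensity in knockdown) / (escort / germ intensity in control).

Choose the line with the lowest fraction. Then repeat the calculation with cap cells in place of escort cells. Evidence for their depletion is qualitative and limited to a few targets, so there is no standard correction factor. If yours are depleted, some expression changes in the sorted escort cells could be indirect effects of altered cap cells.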